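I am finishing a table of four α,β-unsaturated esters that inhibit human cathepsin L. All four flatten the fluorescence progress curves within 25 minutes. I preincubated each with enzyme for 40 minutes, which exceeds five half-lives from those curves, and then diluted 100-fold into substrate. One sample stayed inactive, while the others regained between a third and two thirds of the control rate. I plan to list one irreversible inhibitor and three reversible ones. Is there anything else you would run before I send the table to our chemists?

What stands out is that your 40 minutes came from progress curves. Those half-lives describe how quickly activity disappears. In the working model E + I ⇌ EI ⇌ EI* → E–I, the enzyme is already silent in the complexes that can still dissociate, and a mild ester may need hours to complete the last step. Your three recovering compounds are therefore unclassified. The fourth cannot set their timing, because close analogues can react at very different speeds.

Repeat the experiment with both a 1-hour and a 12-hour preincubation, using, for example, 100 nM enzyme and 500 nM inhibitor. Confirm that the compounds are stable for that long.

Start a vehicle control alongside each set. Cathepsin L can lose a third or more of its activity overnight unaided, so comparison with fresh enzyme would exaggerate inactivation. Carry a known reversible inhibitor and a known irreversible one through both durations too.

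Dilute each sample 100-fold into substrate at about five times Km. Where the product trace bends, fit P = vₛt + (vᵢ − vₛ)(1 − exp(−kt))/k to obtain the starting rate vᵢ, final rate vₛ and recovery rate constant k. Divide vₛ by the equally aged control's rate to get recovery, R.

Then fill in the table, giving the preincubation times:

- Write "irreversible on this timescale" when R is negligible in both sets.
- Write "slow irreversible, provisional" when R sinks towards zero overnight.
- Write "reversible over 12 hours" when R holds at a substantial value.

The 12-hour choice is only a rough guide. Extend it if recovery is still declining, estimating the extra time from a plot of ln R against preincubation time, which assumes first-order loss.

Finally, inspect low traces for upward curvature, since tight reversible binding can mimic inactivation. Remove free inhibitor and use native mass spectrometry to seek an adduct that withstands high collision energy. Without that check, the slow permanent step remains an inference.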